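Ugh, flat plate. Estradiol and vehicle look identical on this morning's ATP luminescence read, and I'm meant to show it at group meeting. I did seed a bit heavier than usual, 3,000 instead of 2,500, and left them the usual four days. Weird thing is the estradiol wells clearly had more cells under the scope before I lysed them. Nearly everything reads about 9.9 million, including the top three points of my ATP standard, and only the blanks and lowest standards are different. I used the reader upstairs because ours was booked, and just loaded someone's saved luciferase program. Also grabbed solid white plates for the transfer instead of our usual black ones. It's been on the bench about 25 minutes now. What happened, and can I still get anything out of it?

You almost certainly saturated the detector. Three different ATP standards reading the same 9.9 million points to an instrument ceiling. The borrowed program probably uses high gain or long integration for dim reporter signals, and white plates give several times more signal than black.

Reread it now. Glow reagents such as standard CellTiter-Glo have a half-life of hours, so 25 minutes is fine. Lower the gain or autoscale on the top standard, shorten integration to 0.1 to 0.25 seconds, and use attenuation if available. Shorter integration alone may not help if the reader reports counts per second. You're in range when the top standards separate proportionally and your samples fall within the linear part.

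If it still tops out, transfer equal volumes of everything, standards included, to a black plate, or dilute everything tenfold in 1:1 medium and reagent. If yours is a flash reagent, the signal will have decayed, so test a few standards with fresh reagent and reassay any leftover lysate.

The extra 500 cells are unlikely to explain this, though crowding could shrink the real difference. For group meeting, show the reread if the standards are linear, since the original values can't be rescued. Otherwise, report the microscope difference as an observation and repeat. Save the working settings under your own name.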